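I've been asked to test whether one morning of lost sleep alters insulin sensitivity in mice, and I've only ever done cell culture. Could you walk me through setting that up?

I'd run an insulin tolerance test. Get ethical approval and hands-on training first, then plan on 10 to 12 adult C57BL/6J mice per group, all one sex, accustomed to handling for a week.

At lights-on, remove food from both groups, leaving water, since mice kept awake may eat extra. Keep one group awake for six hours with novel objects and gentle brushing while controls sleep elsewhere. Effects on energy balance vary between labs, so weigh both groups before and after: greater loss in deprived mice could itself affect insulin sensitivity.

Then, alternating groups, inject regular insulin intraperitoneally, piloting 0.5 to 0.75 U/kg for a roughly 40 to 50% glucose fall. Measure tail glucose at 0, 15, 30, 45, 60 and 90 minutes. Keep 20% glucose ready, and inject 10 microliters per gram if a mouse becomes lethargic or drops below about 40 mg/dL.

Compare the first 30 minutes' fall, since counterregulation muddies later readings. A smaller drop suggests reduced sensitivity.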